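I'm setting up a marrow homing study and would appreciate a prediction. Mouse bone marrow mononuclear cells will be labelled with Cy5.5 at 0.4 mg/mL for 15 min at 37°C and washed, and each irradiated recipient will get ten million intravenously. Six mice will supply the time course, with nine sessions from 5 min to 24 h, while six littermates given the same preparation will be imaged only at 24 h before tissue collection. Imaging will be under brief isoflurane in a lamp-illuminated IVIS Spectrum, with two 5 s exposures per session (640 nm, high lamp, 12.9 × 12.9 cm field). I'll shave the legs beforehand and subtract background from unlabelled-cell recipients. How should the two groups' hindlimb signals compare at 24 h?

The two groups share a cell preparation, dose and time since injection, so label loss through protein turnover or cell death should affect them equally. What does not automatically cancel is the eight extra sessions of light and anaesthesia received by the time-course mice. Subtracting unlabelled-cell background would correct neither bleaching nor altered homing.

The total illumination is eighteen 5 s exposures, or 90 s, of which 80 s precedes the final session. Filtered lamp light spread over about 166 square centimetres is weak, roughly a milliwatt per square centimetre or less. At that intensity, a Cy5.5 molecule is excited on the order of once per second, before allowing for attenuation by skin and bone. That gives about a hundred excitations over the study, whereas bleaching typically takes tens of thousands or more. The estimated loss is therefore below about 1%, and even a tenfold underestimate would be hard to see against variation between mice.

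Repeated isoflurane and handling could alter temperature, perfusion and stress hormones, all of which can influence cell trafficking. To separate the groups, however, these brief episodes would need to change cumulative marrow entry by perhaps 20% or more. With a warmed stage and recovery between sessions, that is unlikely, although closely spaced early sessions should not be allowed to become one long, cold anaesthetic.

The background-subtracted hindlimb signals should therefore be about the same at 24 h, with no appreciable deficit in the repeatedly imaged mice. Differences in injection success, shaving and leg position will probably exceed any effect of imaging history. Provided both groups are imaged alive in the same pose, the littermates' tissues should fairly represent the endpoint of the time course.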